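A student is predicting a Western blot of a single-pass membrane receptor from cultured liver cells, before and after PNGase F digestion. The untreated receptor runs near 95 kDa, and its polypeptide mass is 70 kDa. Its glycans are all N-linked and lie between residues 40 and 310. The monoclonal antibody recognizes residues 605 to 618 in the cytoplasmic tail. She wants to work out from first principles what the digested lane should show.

A band's position follows from the polypeptide plus its glycans, while its visibility depends on antibody binding. PNGase F removes the glycans and turns each asparagine that carried one into aspartate. It follows that an epitope spanning an occupied site gains a charge and may lose recognition, even if binding never required sugar.

Here the epitope is cytoplasmic, about 300 residues beyond the last site, so digestion leaves it unchanged. Only position should change, by roughly 95 − 70 = 25 kDa. She should predict the usual sharper, detectable band near 70 kDa.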